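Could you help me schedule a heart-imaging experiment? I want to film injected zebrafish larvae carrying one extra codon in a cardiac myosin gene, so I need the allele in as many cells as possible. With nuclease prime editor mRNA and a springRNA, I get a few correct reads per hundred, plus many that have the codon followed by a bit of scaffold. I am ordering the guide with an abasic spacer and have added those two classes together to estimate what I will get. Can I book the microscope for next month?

Hold the booking until you have tried a pegRNA with a homology arm of about 13 nt. That typically gives several times more exact insertions, probably by guiding the second junction into place. Your sum is too optimistic, because in embryos the spacer removes scaffold-bearing alleles without detectably replacing them with correct ones. Forecast your present rate for that guide. Evidence comes from few loci, so sequence about ten embryos per design, divide exact reads by all reads, and schedule imaging around the guide that scores highest.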